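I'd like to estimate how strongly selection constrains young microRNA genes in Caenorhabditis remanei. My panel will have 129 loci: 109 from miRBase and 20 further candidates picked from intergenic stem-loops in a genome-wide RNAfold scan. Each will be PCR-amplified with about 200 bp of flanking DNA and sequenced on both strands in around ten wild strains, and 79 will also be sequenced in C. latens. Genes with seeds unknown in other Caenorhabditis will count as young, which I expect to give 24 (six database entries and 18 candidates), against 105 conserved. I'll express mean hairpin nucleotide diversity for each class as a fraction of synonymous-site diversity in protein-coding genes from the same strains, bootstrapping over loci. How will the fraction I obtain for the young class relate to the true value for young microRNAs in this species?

The main difficulty is which loci end up in your young class. Eighteen of the 24 would be there on the strength of a predicted fold alone. A nematode genome contains vast numbers of sequences that can form hairpins, including inverted repeats and transposon fragments, and very few are processed into microRNAs. Sequencing both strands confirms their DNA sequence, and finding them in C. latens shows shared ancestry, but neither demonstrates processing.

Your age rule then concentrates the mistakes. A spurious hairpin has an essentially arbitrary seed, which will usually be unknown in other Caenorhabditis, so it is classed as young. That fits your expectation that 18 of 20 candidates will be young, against only six of 109 database entries. The conserved class is barely affected.

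A couple of false loci would matter little, but here up to three quarters of the class could be false, and most of those candidates probably are. They would show ordinary intergenic diversity, likely closer to the synonymous level than that of functional hairpins. As a rough illustration, if real young microRNAs have a fraction of 0.4 and the 18 candidates average 0.8, you would obtain 0.7. The apparent reduction in diversity would be 30% when the true reduction was 60%. The bias would be small only if real young microRNAs were themselves about as variable as background DNA, which is what you are trying to find out. Bootstrapping would simply put an interval around the mixture's mean.

Your fraction will most likely be too high, understating constraint on young microRNAs and exaggerating their difference from conserved ones. Require small-RNA evidence before including candidates: a roughly 22-nucleotide product with a precise 5′ end, ideally with a star strand giving two-nucleotide 3′ overhangs. Until then, use the six database loci as your provisional estimate, checking their read support and accepting a wide interval, and report the 18 candidates separately alongside their flanks.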